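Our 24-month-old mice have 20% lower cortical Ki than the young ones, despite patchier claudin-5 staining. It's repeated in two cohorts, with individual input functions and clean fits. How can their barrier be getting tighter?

It probably isn't getting tighter. At low leakage, Ki approximates permeability times vascular surface area, so it can fall even while individual vessels get leakier. I'd consider three explanations, in this order.

1. The old cortex has less perfused capillary surface. Compare fitted plasma volume (vp) between ages, and report the Ki difference with and without vp as a covariate. Fewer, wider vessels can hold the same plasma with less surface, so normal vp doesn't exclude this, and a gap that vanishes after adjustment doesn't exclude leakier vessels. Vascular changes vary and vp can go either way, so check capillary length and diameter on CD31 or, better, perfused lectin. Divide Ki by surface (π × diameter × length per tissue volume) to estimate permeability.

2. The model is missing backflux. Patlak underestimates Ki when tracer returns to blood, and the fits can still look clean. Refit with a shorter window or an efflux term and see whether the gap closes.

3. There is an age-dependent measurement bias, which would repeat across cohorts. Use measured baseline T1 and haematocrit, erode the cortical masks, and compare input function tails, since partial volume errors survive individual measurement. A similar drop in temporalis muscle would make me suspect input scaling.

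Start with vp, since you already have it. If none of these explains the gap, measure uptake of a small tracer such as sodium fluorescein, normalised to plasma exposure and vessel surface area. Also score claudin-5 per unit vessel length, because vessel loss alone can make staining look patchier, and patchiness needn't mean leakage.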